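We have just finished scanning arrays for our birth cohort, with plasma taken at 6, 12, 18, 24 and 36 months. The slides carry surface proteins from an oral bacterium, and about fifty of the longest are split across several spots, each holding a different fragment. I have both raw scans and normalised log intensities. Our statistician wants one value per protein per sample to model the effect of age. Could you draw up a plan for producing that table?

Check whether each protein's fragments change together, and wherever a dominant one stays flat while others move, average all their log signals. The obvious alternative, keeping the brightest spot, can erase an age effect when that spot has plateaued or saturated by the first sample. Looking for changes in which spot is brightest will miss this, because it stays on top throughout.

1. Measure agreement. For each child and protein, take the Pearson correlation of normalised log intensities across the five ages for every fragment pair. Average across pairs and children, as individual coefficients will be unstable.
2. Set a benchmark from proteins close to background. True antigens should usually show better agreement, so mark any strongly bound protein that does not.
3. Draw fragment curves against age, starting with the marked proteins, and examine the raw scans for saturation. Spend most of your effort here. You need to separate a bright, static fragment with changing neighbours from a single responder with silent neighbours.
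4. Retain the bright fragments, since they may represent the strongest real responses. If you have spare slides, apply human monoclonal antibodies of unrelated specificity. An absence of binding weighs against nonspecific capture.
5. Build the table. For masked proteins, sum the k log signals and divide by k, using the same fragments at all ages. If all but the leader rise by d without overtaking it, this score gains d(k−1)/k while the maximum gains nothing. A sole unsaturated responder can keep the maximum, because averaging shrinks its change to d/k. Either score suits parallel fragments, and unsplit proteins pass through unchanged.
6. Compare trends for the mean, the maximum and each fragment. Where the mean remains almost level, give your statistician extra columns for the dominant region and the other fragments.

Support for this problem is limited to one protein family, so expect that many of your proteins may pass the check.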